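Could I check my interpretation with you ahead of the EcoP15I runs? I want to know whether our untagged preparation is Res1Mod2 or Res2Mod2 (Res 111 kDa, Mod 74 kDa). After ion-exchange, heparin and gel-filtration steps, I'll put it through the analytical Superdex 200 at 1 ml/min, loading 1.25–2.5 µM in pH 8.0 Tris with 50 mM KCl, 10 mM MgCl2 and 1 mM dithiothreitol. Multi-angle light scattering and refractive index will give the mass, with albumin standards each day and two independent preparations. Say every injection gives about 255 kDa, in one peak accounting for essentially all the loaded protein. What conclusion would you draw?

The detail that catches my eye is that the one peak accounts for essentially all the protein you loaded. That matters because a gel-filtration column dilutes the sample, perhaps roughly five- to tenfold, and light scattering reports whatever survives the trip. Res1Mod2 should weigh 111 + 148 = 259 kDa and Res2Mod2 should weigh 370 kDa, so your 255 kDa fits the first. But could you be loading the larger complex and losing a Res on the way down?

If so, that Res has to go somewhere. It would be 111 out of 370 kDa, or 30% of the loaded mass. A free subunit of that size should appear as a later peak or a substantial shoulder on Superdex 200. If it stuck to the column or precipitated, your recovery would drop to about 70%. You would have neither an extra peak nor missing protein.

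Could the species be exchanging quickly enough to travel together? Then I would expect a trailing peak, with an average mass that changes with loading concentration. Your range is only twofold, but such a mixture would have to land almost exactly on the trimer mass at both ends of that range and in both preparations. That is too much coincidence for me to take seriously, so I am comfortable setting dissociation on the column aside.

As for accuracy, 255 is within about 2% of 259, comfortably inside the usual error of a few per cent, whereas it is about 31% below 370. Light scattering with refractive index gives the mass independently of elution position, so an elongated shape will not mislead you, and the daily albumin runs cover the calibration.

I would conclude that your preparation is Res1Mod2, a heterotrimer of one Res and two Mod subunits, under these solution conditions.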